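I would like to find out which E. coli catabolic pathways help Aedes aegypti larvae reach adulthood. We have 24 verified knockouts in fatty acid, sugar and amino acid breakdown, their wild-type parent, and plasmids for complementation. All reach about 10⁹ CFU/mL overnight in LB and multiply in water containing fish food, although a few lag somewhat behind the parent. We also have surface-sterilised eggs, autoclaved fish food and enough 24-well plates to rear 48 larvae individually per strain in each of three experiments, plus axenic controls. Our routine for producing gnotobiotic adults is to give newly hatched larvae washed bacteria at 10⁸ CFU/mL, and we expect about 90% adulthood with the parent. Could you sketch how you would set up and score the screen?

Your routine is designed to produce adults reliably, so the first question is whether it would let a less helpful strain show itself. As a matter of known mosquito biology, axenic larvae usually stall on fish food under ordinary rearing conditions, and live E. coli rescues them. At 10⁸ CFU/mL, however, you also supply a substantial meal of cells built from LB. Larvae could draw nutrients and vitamins from those cells without the bacteria having to break down much fish food. The risk is that nearly every knockout gives 90% adulthood even though its pathway normally contributes.

Would a small inoculum merely make mutants fail to establish? All of yours multiply in fish food water, so that seems unlikely, and most cells eaten would then have been built using the pathways under test. Similar LB yields also argue against generally sick strains. The lagging ones remain a concern, because fewer bacteria could delay larvae without any more specific metabolic contribution. Numbers worry me less, since 144 larvae per strain should reveal substantial effects.

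I would therefore begin with a short titration of the parent at 10², 10⁴, 10⁶ and 10⁸ CFU/mL, and screen at the lowest dose that still reliably gives near-normal adulthood. I am unsure how much the routine dose would mask, but a negative screen at that dose would be hard to interpret.

Rear one newly hatched larva per well on a fixed ration, with two plates per strain and parent and axenic plates in each of the three experiments. Record death, pupation and emergence daily until a fixed cutoff, such as day 21. Compare both the proportion emerging and the time to emergence with the parent, allowing for plate, experiment and the 24 comparisons. Count viable bacteria in spare larval wells early and midway through development, so you can distinguish poor help through low abundance from poor help at normal density.

Call a pathway a contributor when its knockout reproducibly reduces or delays emergence and its complementing plasmid restores it.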